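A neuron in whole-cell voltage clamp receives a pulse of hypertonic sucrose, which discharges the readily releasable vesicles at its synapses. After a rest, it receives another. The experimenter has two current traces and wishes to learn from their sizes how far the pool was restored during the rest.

Every recorded current passes through the access resistance and uses up some driving force there. For synaptic conductance g, nominal driving force V and uncompensated resistance R, the current magnitude is I = g(V − IR), so I = gV/(1 + gR).

Suppose restoration is perfect, leaving g unchanged, while R rises by ΔR. Dividing the second peak by the first gives

I₂/I₁ = 1/(1 + I₁ΔR/V).

Sucrose can cause just such a rise, around twofold over 40 s, although that size is not widely confirmed. At 2 nA and 70 mV, going from 8 to 16 MΩ predicts 0.81 with no vesicles missing. Charge usually suffers less than the peak.

Each pulse therefore needs its own R. Step 5 mV negative about 100 ms beforehand, and divide the step by the capacitive peak. Rearranging the first equation gives the undistorted current, gV = I/(1 − IR/V). Apply this pointwise before removing the steady state and integrating, to gauge the bias approximately.

Without correction, the ratio supports only relative comparisons, and because the error depends on I₁ΔR, groups must have similar amplitudes and resistance changes.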